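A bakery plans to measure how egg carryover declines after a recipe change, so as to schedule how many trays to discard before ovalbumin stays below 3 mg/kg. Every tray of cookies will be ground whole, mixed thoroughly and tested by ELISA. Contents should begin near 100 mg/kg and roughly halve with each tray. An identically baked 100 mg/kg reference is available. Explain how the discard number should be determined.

Model answer: Patchy egg distribution is the usual concern, but grinding and mixing whole trays deals with it.

More important is that the series travels far from the single point at which it can be calibrated. A correction preserves the behaviour of its source, whether or not later samples share it. Thus CT software that allows for body size using iodine's behaviour overcorrects calcium, whose signal changes less with size.

Here the early trays resemble the reference, but the decisive late ones do not. Ovalbumin recovery from cookies can decline from roughly 80% near 100 mg/kg to 35–40% at 3–6 mg/kg, for reasons not known. One factor would then exaggerate the washout and understate the tail about twofold. With content halving each time, the bakery would stop discarding about one tray too soon.

The schedule must rest on recovery measured around 3 mg/kg. Bake references with egg premixed into the dough, giving 0, 1.5, 3, 6 and 15 mg/kg by finished weight. Extract them several times with the late trays, and interpolate each tray's content without extrapolating below the lowest reference. Confirm the curve with a separately prepared 3 mg/kg batch, and discard trays until readings stay below that batch's by more than the measurement uncertainty.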